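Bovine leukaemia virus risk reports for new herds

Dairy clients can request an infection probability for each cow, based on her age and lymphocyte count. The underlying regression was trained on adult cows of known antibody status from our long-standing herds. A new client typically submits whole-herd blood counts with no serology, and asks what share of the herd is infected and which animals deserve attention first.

1. Score only ages represented in training. Calves have different normal counts, and no prevalence correction repairs poor ranking.

2. Run antibody ELISA on randomly chosen eligible cows to measure prevalence, π. Roughly 100 gives a 95% margin of ten percentage points or better. Everything below depends on this figure.

3. Never report herd prevalence from scores alone. Expectation-maximisation and confusion-matrix inversion treat lymphocyte differences due to breed or handling as differences in infection, and exaggerate them. A simple average can be less biased, but makes every herd resemble the training herds.

4. Calculate k = π(1 − t)/[t(1 − π)], where t is training prevalence, and replace each probability p with kp/(1 − p + kp). This resets the baseline risk.

5. Inspect calibration and deviance, before and after, in additional ELISA-tested cows, since this procedure is borrowed from human diagnostics and may not help. Refit intercept and slope if errors persist.

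6. Set the follow-up cut-off for this herd, as another farm's may miss too many infections.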